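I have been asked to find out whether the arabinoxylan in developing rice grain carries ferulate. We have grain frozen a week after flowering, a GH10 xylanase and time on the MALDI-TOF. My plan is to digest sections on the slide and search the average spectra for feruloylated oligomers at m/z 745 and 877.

A blank could mislead me. In young grain of one wheat cultivar, these weak peaks are indistinguishable after xylanase alone, when isotopes of acetylated oligomers occupy their masses, but show up once acetylxylan esterase is included. Rice with GH10 needs its own test. Better resolution cannot replace that test, since the esterase might actually generate the ions. I will digest neighbouring sections with and without esterase, increasing it until any 42 Da acetyl ladders disappear. If ladders were present and both peaks outlast them, I will adopt the two-enzyme digest.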